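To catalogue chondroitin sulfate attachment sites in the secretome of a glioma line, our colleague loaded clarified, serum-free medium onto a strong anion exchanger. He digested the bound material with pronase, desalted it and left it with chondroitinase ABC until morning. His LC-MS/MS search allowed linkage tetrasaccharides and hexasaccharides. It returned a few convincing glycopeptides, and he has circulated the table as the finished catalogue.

The matches may be sound, but the catalogue could be incomplete. Even clarified, serum-free medium contains nucleic acids, which follow the glycans through anion exchange and inhibit the lyase. Octasaccharides may then outnumber hexasaccharides despite the long incubation, and his search stops short of them.

I request two revisions. First, he should repeat the preparation with benzonase after desalting, using two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat inactivation and ultrafiltration must follow before any chondroitinase is added.

Second, he should reprocess the present data, keeping his current modifications and adding 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da on serine. These represent octasaccharides bearing zero to three sulfates. He should extend each by up to three further steps of 379.1115 Da and allow sialic acid at 291.0954 Da.

This inhibition has not been widely characterized across cell lines. Running aliquots with and without benzonase, and comparing the total intensity of each remnant size, will show whether it affects his.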